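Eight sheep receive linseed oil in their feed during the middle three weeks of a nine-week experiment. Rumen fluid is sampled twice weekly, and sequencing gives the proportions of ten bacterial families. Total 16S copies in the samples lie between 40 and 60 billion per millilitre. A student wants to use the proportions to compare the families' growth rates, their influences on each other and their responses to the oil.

**1. What is the standard analysis, and where can it fail?**

The standard analysis is a log-ratio Lotka-Volterra fit, whose weakness is that it treats total load as fixed. When totals divided by their mean have a variance of roughly 1 or more, its growth rates may be unrelated to those fitted from absolute abundances. Interactions are less affected, despite being the only term that load multiplies, and perturbation effects are affected least. That warning level is approximate and comes from limited work in mice.

**2. Does that weakness matter for these sheep?**

It does not. Every total falls between 40 and 60 billion, so even if the samples were split between the two extremes, the scaled values would be about 0.8 and 1.2 and their variance about 0.04. The large swings that cause the trouble are absent. The student should fit the proportions as planned and report growth along with the other parameters.

**3. How should the student carry out and read the fit?**

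First, replace each proportion with (p + ε)/(1 + 10ε), starting at ε = 0.001. Among families found in every sample, select the one with the smallest variance of Δlog p/Δt as the denominator D.

Next, divide each change in log(pᵢ/p_D) by the days elapsed, and regress it on the earlier sample's proportions and an oil indicator. Use ridge with separate penalties for growth (the intercept), interactions and oil effects, chosen by holding out entire sheep. Restate the oil effects by subtracting that of the family steadiest during supplementation. Then check that held-out forecasts beat simply carrying the composition forward.

Finally, read the coefficients as differences from the reference family. As in any such fit, small effects have uncertain absolute signs, the penalties settle the split between growth and interactions, and true arrivals or extinctions lie outside the model.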